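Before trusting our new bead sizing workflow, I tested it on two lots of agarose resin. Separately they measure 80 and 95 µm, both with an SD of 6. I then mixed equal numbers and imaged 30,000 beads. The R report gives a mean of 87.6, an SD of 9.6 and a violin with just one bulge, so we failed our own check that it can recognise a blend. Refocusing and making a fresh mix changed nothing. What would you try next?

I'd replot the data, because your measurements look right. An equal blend of those lots predicts a mean of 87.5 µm and an SD of 9.6. At 2.5 SDs apart, the dip between peaks is only about 13%, which R's vioplot can smooth away by default, even with 30,000 beads.

Check which function the report uses, then draw a histogram with 1 to 2 µm bins and a ggplot2 violin. A bandwidth near 1 µm (bw = 1, adjust = 1 in geom_violin) should show a shallow waist, while about 4.5 erases it. Also run diptest::dip.test on the unrounded diameters. A small p-value is evidence of more than one peak, however smooth the violin looks.

Then pool equal numbers from your single-lot measurements and overlay that distribution, since skewed lots might give no dip at all. Make agreement with that curve your pass criterion. If you need two unmistakable peaks, use lots at least 25 µm apart.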